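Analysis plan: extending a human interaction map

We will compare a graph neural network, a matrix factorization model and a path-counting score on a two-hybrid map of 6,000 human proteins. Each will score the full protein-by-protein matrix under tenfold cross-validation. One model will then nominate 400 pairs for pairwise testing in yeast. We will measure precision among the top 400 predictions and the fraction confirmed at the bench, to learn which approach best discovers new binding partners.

The customary analysis would select the model with the highest pooled precision. We will not rely on it, because a leading model can fill its list with self-pairs, many of which confirm without supplying a partner.

We will first count self-pairs in each top 400. For the primary comparison, we will exclude self-pairs and training pairs from all candidates and remove self-interactions from the held-out positives. We will then draw new top lists and recompute precision and area under the precision-recall curve. These lists will be inspected for concentration in hubs or families and compared with ranking by the product of the two proteins' training degrees.

Self-pair predictions will be evaluated separately against random and degree-ranked self-pairs.

Assays will include known positive and random reference pairs. For each pair type tested, we will report positives/(positives + negatives) with counts and confidence intervals, listing autoactivators and failed tests apart. We assume no particular yield from the masked list.

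The model that leads off the diagonal will supply all 400 candidates from its masked ranking.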